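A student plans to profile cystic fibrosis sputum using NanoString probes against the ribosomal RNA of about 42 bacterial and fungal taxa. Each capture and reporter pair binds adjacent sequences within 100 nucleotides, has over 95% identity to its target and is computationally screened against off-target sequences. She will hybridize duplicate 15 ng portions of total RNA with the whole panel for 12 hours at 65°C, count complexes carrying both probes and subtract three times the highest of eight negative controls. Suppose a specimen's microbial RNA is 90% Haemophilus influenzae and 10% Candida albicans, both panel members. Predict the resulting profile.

Let's follow one Haemophilus ribosomal RNA molecule. Extraction strips away its proteins and the surrounding nucleases, so during waits and transfers it has no way to respond biologically. At 65°C its folds loosen, and over 12 hours it repeatedly meets probes from the whole panel. Modest fragmentation matters little, because we need only about 100 nucleotides intact.

Could it settle with another taxon's probes? Much of its sequence is conserved, but these probes were screened against off-target sequences. To be counted wrongly, it must hold both a wrong capture probe and the adjacent reporter through hot hybridization and washing. Substantially mismatched partners fall away. A very close relative's pair might hold, and background subtraction would not remove that signal, but widespread false calls would require both probes to fail across many screened pairs. That is unlikely. A Candida molecule faces the same test and is far removed from the bacterial targets.

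Could our molecule find its own probes already occupied? Ribosomal RNA is abundant, so 15 ng of purely microbial RNA could compress the largest signal. In sputum, however, host RNA usually takes up much of that mass. Compression would shift the ratio without changing which organisms we see, and a dilution would reveal it.

Once washed and immobilized, our molecule is counted under its proper barcode. We should expect a dominant H. influenzae signal, a smaller but clear C. albicans signal, and other taxa at or near zero after subtraction. The split should be broadly like 90:10, though probe efficiencies will shift it, and it describes ribosomal RNA rather than cell numbers.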